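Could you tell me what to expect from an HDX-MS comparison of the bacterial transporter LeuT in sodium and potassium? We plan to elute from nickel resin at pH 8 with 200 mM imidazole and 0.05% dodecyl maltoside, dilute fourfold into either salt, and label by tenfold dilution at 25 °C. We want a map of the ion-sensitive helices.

Both of your arms carry part of the elution buffer into the measurement. Anything shared in this way drops out of a difference only when it acts alike on both sides, and two conformations of a protein needn't react alike to the same solute.

Your map will thus show the ion effect plus any unequal response to imidazole, present at 50 mM before labeling and 5 mM during it. Human serotonin transporter takes up extra deuterium with imidazole in K+, yet hardly responds in Na+, by an unknown mechanism. If LeuT behaves similarly, which is only a suspicion, its potassium state will look too flexible.

Identical carryover is no guarantee of cancellation, so dialyze into each salt at constant detergent and verify leucine binding in sodium. Run four conditions: each ion alone, and each with imidazole added back at those concentrations and the same pH. A sodium-only control could miss the problem. Calculate K+ minus Na+ for each peptide, with and without imidazole, and draw your map from the pair without it.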